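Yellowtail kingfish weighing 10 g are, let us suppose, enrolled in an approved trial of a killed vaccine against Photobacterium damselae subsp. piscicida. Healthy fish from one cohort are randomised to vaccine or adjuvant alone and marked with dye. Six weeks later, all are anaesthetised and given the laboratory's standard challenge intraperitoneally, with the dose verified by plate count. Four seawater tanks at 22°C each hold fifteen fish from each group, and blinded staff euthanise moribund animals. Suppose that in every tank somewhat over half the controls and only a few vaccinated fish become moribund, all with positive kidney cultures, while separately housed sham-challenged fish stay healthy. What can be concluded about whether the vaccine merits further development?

Four tanks with fifteen fish per group give sixty fish in each arm. Somewhat over half the controls means about 34 moribund, and if a few means two or three per tank, the vaccinated total is about ten. That is 57% against 17%, or roughly 70% relative protection. The standard error of the difference is about eight percentage points, so the forty-point gap is five times larger. Fish sharing water are not fully independent, but each tank contains its own comparison and all four agree, so neither chance nor a bad tank is a plausible explanation.

Could this be general immune stimulation? Adjuvants can raise resistance for weeks, but the controls received adjuvant too, so the gap measures what the killed bacteria add. Six weeks at around 22°C would be some 900 degree-days, ample for an adaptive response. Handling injury also fails as an explanation, since the sham-challenged fish stayed healthy and the moribund fish had positive kidney cultures. Blinding protects the decision to euthanise.

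Mixing the groups means that sick controls may shed bacteria onto vaccinated fish, while protected fish may reduce the exposure of controls. However, every fish received the same verified dose and then shared water with the other group. Any secondary exposure falls on both arms, and I cannot see it creating a threefold difference.

Injection does bypass the skin, gills and gut, so the size of the benefit under natural exposure could differ. Yet this disease kills through septicaemia, and controlling bacteria that have entered the body is directly relevant. The challenge was also severe enough to reveal protection without overwhelming it. Field performance and duration of immunity are questions for the next stage.

I am confident that these results would show substantial protection against this challenge six weeks after vaccination. The vaccine merits further development, and the work should go ahead.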